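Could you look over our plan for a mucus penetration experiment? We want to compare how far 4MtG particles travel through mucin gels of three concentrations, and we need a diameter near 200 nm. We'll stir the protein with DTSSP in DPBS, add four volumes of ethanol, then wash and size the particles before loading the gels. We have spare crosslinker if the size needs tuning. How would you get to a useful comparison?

Most people would first add extra DTSSP to hold the size down, but more DTSSP during desolvation makes 4MtG particles larger. Your gels could then be sieving particles bigger than you meant to study.

Add the ethanol without crosslinker. Pellet the particles, sonicate them into DPBS, and then fix with 5 mM DTSSP for one hour at 4 °C. Quench with Tris, pellet and resuspend. Expect roughly 200 nm. Record size and protein recovery, then load equal amounts of that one batch onto all three gels.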